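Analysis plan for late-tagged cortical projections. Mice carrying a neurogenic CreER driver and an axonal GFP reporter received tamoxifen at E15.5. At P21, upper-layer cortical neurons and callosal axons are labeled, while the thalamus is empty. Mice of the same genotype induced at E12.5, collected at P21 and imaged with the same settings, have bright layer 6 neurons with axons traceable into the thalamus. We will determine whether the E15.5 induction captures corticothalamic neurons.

The natural first move is to read the empty thalamus as evidence that corticothalamic neurons were not appreciably tagged, and here that is sound. It would mislead if the reporter could not display those neurons, since they would then be invisible at any induction time. The E12.5 animals show that this reporter fills exactly those cells and their axons under our conditions. We will therefore score targets in each mouse as usual, without an additional reporter cross, and report that E15.5 induction captures callosal neurons with no detectable corticothalamic contribution.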